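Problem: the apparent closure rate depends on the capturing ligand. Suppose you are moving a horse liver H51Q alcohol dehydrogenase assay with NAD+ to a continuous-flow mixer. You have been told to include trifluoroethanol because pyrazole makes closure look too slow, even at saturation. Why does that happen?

The mutation slows a step specific to forming the pyrazole ternary complex, leaving the limiting rate some 30-fold below that with trifluoroethanol. The step may be deprotonation that has lost the relay's assistance, though adduct formation or isomerization after binding is also possible. Neither faster mixing nor extra pyrazole accelerates it.

Comparing traps reveals the problem whichever explanation holds. Collect concentration series with both ligands for mutant and wild type, varying NAD+, and fit both step orders globally. Base your model-dependent closure value on the trifluoroethanol fluorescence.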